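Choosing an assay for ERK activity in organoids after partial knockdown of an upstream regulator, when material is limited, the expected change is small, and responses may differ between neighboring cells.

I would use a live ERK kinase translocation reporter, ERK-KTR, with a nuclear marker. It gives many single-cell measurements from a few organoids and can reveal changes in pulse frequency or the fraction of responding cells that a lysate would average away. This assumes the organoids can be transduced and expanded first.

Make one reporter line with modest expression, then introduce the knockdown. Ideally, make it mosaic and fluorescently marked, so that each organoid contains its own comparison cells. Include separate non-targeting control organoids, because ERK activity can spread between neighbors and blur the difference. A reporter that controls tolerate might still enhance a partial knockdown, so if yours affects growth or morphology, check once that the effect is similar with and without the reporter.

Image in a thin layer of matrix on glass, every 3 to 5 minutes for a few hours, and measure the cytoplasmic to nuclear ratio. Standard medium often contains enough EGF to hide a partial knockdown, so withdraw it for several hours, record a baseline, and add back a submaximal dose chosen from a pilot of about 0.1 to 10 ng/ml. Substitute the relevant ligand if the regulator serves another receptor. Finish with a MEK inhibitor, such as 1 µM PD0325901, to establish each cell's floor, since the reporter can also respond to CDK activity.

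Aim for around ten organoids per condition in each of at least three independent experiments, adjusting after the pilot. Analyze cells as nested within organoids and experiments, and confirm the knockdown in the same batches.

If making a line is impractical, or the reporter alters the phenotype, use whole-mount phospho-ERK immunofluorescence on reporter-free organoids. It preserves spatial information and needs little material, but captures only one moment. Fix directly in 4% PFA at a set time after stimulation, because phosphorylation changes during cold matrix recovery, and stain all conditions together.

A FRET sensor such as EKAREN5 is better when cells have too little cytoplasm to segment. Phospho-flow suits plentiful material, although dissociation disturbs signaling, while blots and capillary immunoassays are best kept for confirming a shift in the average.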